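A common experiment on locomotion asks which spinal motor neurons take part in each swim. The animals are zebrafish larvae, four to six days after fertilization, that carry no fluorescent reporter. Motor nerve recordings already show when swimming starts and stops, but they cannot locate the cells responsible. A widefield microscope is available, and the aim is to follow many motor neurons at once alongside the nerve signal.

Remove only the skin, and bathe the intact muscle in AM calcium dye for a full hour. This follows from how a soma becomes fluorescent.

AM dye enters the cells it touches and is trapped by esterases, so access determines labeling. Motor axons reach muscle, whereas interneurons stay within the central nervous system. Dye on muscle should therefore favor motor neurons, and sensory neurons load little. Dissecting deeper could sever that route and expose interneurons, while a brief bath could leave distant somata dim. Both the route and these risks are inferred.

Accordingly, skin both sides of the midbody under 0.02% tricaine and apply 50 µg/mL Calcium Green-1 AM, diluted from Pluronic/DMSO stock into Ringer's, in darkness. After the hour, wash, paralyze, remove the anesthetic and image at about 20 Hz. Brightness also reflects loading, so subtract background and normalize to rest: ΔF/F = (F − F0)/F0.

Expect roughly five in six local motor neurons to load, with about one labeled cell in twenty off target. These estimates rest on limited proxy-dye evidence, which you can check by loading Rhod-2 AM into larvae with GFP-labeled motor neurons.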